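A mitochondrial physiologist would naturally assume that once a fuel's pathway is blocked, that fuel stops mattering. Yet give mitochondria α-ketoglutarate and malate, block their use with rotenone, and respiration on the next fuel, succinate, comes out low. The probable culprit is leftover oxaloacetate, an inhibitory product. Start with glutamate, which removes it, and the rate is higher.

What you should take from this is that a closed vessel contains everything you added, plus everything your sample has made since.

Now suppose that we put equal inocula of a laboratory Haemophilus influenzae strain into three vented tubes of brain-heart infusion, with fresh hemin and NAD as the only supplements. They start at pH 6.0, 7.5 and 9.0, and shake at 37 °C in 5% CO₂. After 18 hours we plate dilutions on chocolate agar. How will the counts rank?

Those labels describe the liquid before anything has lived in it. As in the respiration chamber, early metabolism sets the conditions for what comes later. Our counterpart to oxaloacetate is acidic waste, and our counterpart to glutamate is probably the spare base in the third tube. If you backed the middle tube, you would give up about three quarters of the live cells available.

You couldn't deduce that these bacteria tolerate so alkaline a start. But they grow well at pH 9.0, so expect that tube to lead, at around four times the pH 7.5 count, with pH 6.0 last. For your own overnight harvests, choose by survival. Titrate cooled, autoclaved broth with NaOH to 7.5, 8.5 and 9.0, filter it, and add the supplements last, since alkali degrades NAD. Then compare plate counts at your actual harvest time, because turbidity includes the dead.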